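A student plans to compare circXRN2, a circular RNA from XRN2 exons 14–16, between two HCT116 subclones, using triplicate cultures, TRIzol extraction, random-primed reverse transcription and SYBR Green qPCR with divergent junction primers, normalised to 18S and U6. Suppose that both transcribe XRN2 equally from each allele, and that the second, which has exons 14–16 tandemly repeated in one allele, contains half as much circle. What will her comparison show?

The thing to work out is which molecules carry the sequence her primers detect. Divergent primers report exon 16 joined to exon 14, which normally arises only by back-splicing. They cannot tell whether the molecule carrying that junction is closed.

One worry is that DNA carried through the TRIzol extraction could amplify from the rearranged allele. However, duplication breakpoints usually lie within introns, so the two exons would probably be separated by kilobases in the genome. That would not give the short junction product, and DNA is unlikely to contribute much.

The RNA from that allele matters far more. Ordinary splicing will produce a linear message running 13–14–15–16–14–15–16–17, with exactly the same 16–14 junction as the circle. Random priming copies both, and the products have identical sequences and melting curves. DNase treatment and normalisation to 18S or U6 will not separate them.

As a rough illustration, suppose the first subclone has 100 linear messages and 4 circles. The second has 2 circles plus about 50 junction-bearing messages, giving a thirteenfold apparent increase. If the duplication shifts the reading frame and nonsense-mediated decay removes 90% of those messages, she would still count 7 against 4. The decrease disappears once the duplicated message reaches just half the first subclone's circle level, so only an unusually abundant circle or very efficient decay would preserve its direction.

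Her comparison will most likely show more apparent circXRN2 in the second subclone, possibly severalfold or more, although it really contains half as much. She should repeat the comparison after RNase R digestion, confirming loss of linear XRN2 and normalising to a resistant spike-in or to references measured in undigested aliquots. Finding the junction in the poly(A) fraction, or at messenger size on a northern blot, would confirm the linear source.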